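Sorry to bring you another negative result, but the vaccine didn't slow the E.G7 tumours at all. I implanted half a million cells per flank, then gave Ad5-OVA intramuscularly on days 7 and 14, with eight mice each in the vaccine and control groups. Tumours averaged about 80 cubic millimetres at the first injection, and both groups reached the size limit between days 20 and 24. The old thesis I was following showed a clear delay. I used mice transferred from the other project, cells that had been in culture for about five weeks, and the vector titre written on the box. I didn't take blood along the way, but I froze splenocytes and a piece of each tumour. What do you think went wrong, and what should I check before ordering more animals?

My best bet is that vaccination came too late. Ad5 CD8 responses peak around two weeks after injection, just when your tumours reached the limit, and the second dose adds little so soon. Compare your starting tumour size and control growth with the thesis. Still, no delay at all makes three other causes worth checking.

First, the cells may have lost OVA. E.G7 needs G418, usually 0.4 mg/mL, and five weeks without it could let negative cells take over. Second, the vector may have been underdosed through freeze-thaw damage or confusion between particles and infectious units, which often differ 20- to 100-fold. Third, check the transferred mice's records. They should be C57BL/6, with no previous adenovirus exposure or OVA transgene. Ask about control injections too, because even one dose of empty Ad5 can raise anti-vector immunity that weakens the CD8 response to Ad5-OVA. The effect varies between labs, so if they were exposed, compare their OVA response with that of vaccinated naive mice before blaming it.

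The splenocytes are the quickest way to separate these. Thaw them, rest them overnight, and run an OVA class I tetramer stain or IFN-γ ELISpot on both groups, with a positive stimulation control for the ELISpot. A strong response points to timing or antigen loss. Little response from healthy cells points to the vector or mice, so titre a vial on HEK293 cells and confirm OVA expression after transduction.

Meanwhile, compare your cultured E.G7 with an early vial using the 25-D1.16 antibody or, more sensitively, OT-I or B3Z activation. Run OVA RT-qPCR on the tumour pieces too. Loss in both groups implicates the culture, whereas loss only in vaccinated mice suggests immune escape.

For the repeat, use naive mice and early-passage, mycoplasma-negative cells kept under selection. Give about 10^8 infectious units on day 3, with five mice each for vaccine and empty vector, plus five vaccinated 14 days before implantation as a positive control. Bleed for tetramer staining 10 to 14 days after vaccination. If only the pre-vaccinated mice are protected, the vaccine works, and I'd drop to 100,000 to 200,000 cells to give it more time.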